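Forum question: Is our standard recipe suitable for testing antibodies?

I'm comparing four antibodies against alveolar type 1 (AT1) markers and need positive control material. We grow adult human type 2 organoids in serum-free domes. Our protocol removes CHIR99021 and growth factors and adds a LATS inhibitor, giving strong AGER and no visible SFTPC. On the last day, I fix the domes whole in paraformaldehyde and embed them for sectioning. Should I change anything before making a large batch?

Best answer: Withdrawal plus LATS inhibition is the usual way to induce AT1 markers, and its weakness is that adult organoids can end up compact, vacuolated and very difficult to separate into undamaged cells. That matters when someone needs a living suspension for sorting, single-cell sequencing or metabolic measurements. They would do better to put the inhibitor into complete expansion medium and accept a mixed, largely transitional culture.

You fix your domes whole, so no cell has to survive digestion. What you need is plenty of antigen, and your present recipe supplies it. Keeping the expansion factors would leave type 2 cells among the AGER-positive ones, making a less uniform positive control.

Go ahead with the batch as planned. Expand the organoids, switch to your withdrawal medium with the inhibitor for the normal period, then fix, embed and section. Process undifferentiated organoids alongside them as the low-expression comparison, and include sections without primary antibody. Use your established AGER and SFTPC stains to confirm that the batch differentiated, and keep imaging settings matched between treated and untreated sections for each antibody.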